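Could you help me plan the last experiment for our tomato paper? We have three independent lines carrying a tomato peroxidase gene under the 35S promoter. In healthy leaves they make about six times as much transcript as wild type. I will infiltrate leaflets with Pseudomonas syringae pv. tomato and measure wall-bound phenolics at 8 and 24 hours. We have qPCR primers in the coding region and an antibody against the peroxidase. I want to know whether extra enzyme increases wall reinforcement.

Build the experiment around measuring the peroxidase in the infected leaflets, alongside infected wild type. Your sixfold figure describes healthy leaves and could overstate or understate the advantage during infection. Within about a day of Pseudomonas infiltration, 35S output may fall, stay level or rise. Infection may also induce the native gene until wild type has about as much transcript as your lines.

1. Grow wild type and at least two of the lines. Take an untreated baseline, then give replicate plants either bacteria or buffer alone.
2. Harvest both treatments at 8 and 24 hours, dividing each infiltrated area between phenolics and expression assays. Add a harvest at 14 to 20 hours, when a decline may be visible. The onset is unknown, so the 8-hour samples need testing too.
3. Measure transcript and protein, since synthesis and turnover can both change. Confirm that your primers and antibody detect native and transgenic products. Normalise to references you have shown to be stable during infection, never to another 35S product.
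4. For each line and time, calculate **overexpression = infected transgenic level / infected wild-type level**. Your claim rests on this ratio.
5. Also calculate **retention = infected transgenic level / mock transgenic level**, which shows how infection changed the level within that line.
6. If the paper will discuss distant leaves, assay them separately.

Attribute a phenolic difference to extra enzyme only at times when you have shown that there was extra enzyme. If the protein advantage disappears, unchanged phenolics cannot tell you that the peroxidase is unimportant.

Your lines may well keep their advantage. Evidence for a decline is thin, and labs get different results for unknown reasons, even with the same host and strain. These ratios will settle the matter for your construct.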